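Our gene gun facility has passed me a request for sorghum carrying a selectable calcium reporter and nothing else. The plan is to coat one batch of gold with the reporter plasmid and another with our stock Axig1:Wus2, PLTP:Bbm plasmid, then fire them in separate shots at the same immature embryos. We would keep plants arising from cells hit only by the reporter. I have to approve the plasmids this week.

Separate shots mean that the cells I want must get their WUS from neighbours. Weak Axig1 expression can serve the cell that holds the gene, yet may leave adjacent cells unstimulated, however many plates I bombard. I will request PLTP driving Wus2 as well as Bbm, select for the reporter, and discard morphogene carriers by PCR. I am extrapolating from mixed Agrobacterium infections, where the evidence is itself limited, so I will first run both plasmids in a small pilot and count reporter-positive, morphogene-free plants rather than glowing spots.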